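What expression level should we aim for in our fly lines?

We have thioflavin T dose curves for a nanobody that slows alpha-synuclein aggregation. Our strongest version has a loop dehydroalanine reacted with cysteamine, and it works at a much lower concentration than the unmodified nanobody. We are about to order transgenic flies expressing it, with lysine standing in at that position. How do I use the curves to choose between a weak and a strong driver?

Those curves cannot set the level yet, because your flies will make a different molecule. Cysteamine addition yields D and L epimers and may disturb the loop's conformation. Flies will produce only L-lysine, so the added potency could disappear, and activity might fall below the unmodified nanobody's. A weak driver chosen from the adduct's curve could then give you an uninformative negative result.

Purify the lysine protein first. Run matched dilutions of it, the unmodified nanobody, the adduct, and lysine protein given the full chemical treatment to control for the procedure. Fit unseeded traces for k₊kₙ and k₊k₂, where k₊ describes elongation, kₙ primary nucleation and k₂ secondary nucleation. Measure elongation separately with roughly 30% preformed seeds.

If untreated lysine protein inhibits the same steps at the same doses, your existing curves are a reasonable starting guide. Otherwise, choose the driver from the best encodable protein's own curve, and reserve the adduct for experiments where you can supply purified material. Little is known about how commonly such replacements fail, but checking costs far less than making flies.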